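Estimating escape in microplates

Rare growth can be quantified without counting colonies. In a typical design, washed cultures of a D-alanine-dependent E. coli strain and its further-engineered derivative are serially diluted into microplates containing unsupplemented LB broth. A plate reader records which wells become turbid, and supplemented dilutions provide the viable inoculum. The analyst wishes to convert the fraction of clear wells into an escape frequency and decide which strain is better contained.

A clear well shows only that nothing grew in that broth. Escapees with fragile walls may lyse in LB, lowering the estimate and exaggerating differences between strains.

Run the same independent cultures in protective broth too. Mix equal volumes of separately autoclaved 75 g/L brain-heart infusion and 200 g/L sucrose containing 10 mM magnesium sulfate. Determine viable inocula in each broth with 200 µg/mL D-alanine. Incubate at 37°C until the number of positive wells stabilizes, and confirm them by subculture in the same selective broth.

At a dilution giving both outcomes, calculate frequency as −ln(P)/n, where P is the fraction of negative wells and n is viable cells per well. If every well is negative, the 95% upper bound is three divided by the total cells tested. Report frequencies and strain ratios with confidence intervals for each broth, and judge containment by the higher frequency.

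On agar, protection can raise recovery about tenfold and erase an apparent improvement. That evidence covers few strains, so the paired microplates must establish the effect in liquid.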